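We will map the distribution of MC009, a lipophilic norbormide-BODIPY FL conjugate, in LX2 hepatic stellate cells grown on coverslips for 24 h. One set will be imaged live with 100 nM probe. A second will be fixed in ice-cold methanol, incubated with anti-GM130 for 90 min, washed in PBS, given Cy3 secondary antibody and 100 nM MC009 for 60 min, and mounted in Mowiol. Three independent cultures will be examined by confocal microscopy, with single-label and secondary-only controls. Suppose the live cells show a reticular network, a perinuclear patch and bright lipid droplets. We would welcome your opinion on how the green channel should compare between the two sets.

The two sets are unlikely to match. Expect the methanol-fixed cells to lose most or all of the bright droplet staining and to show a weaker, more diffuse or patchy green signal, with the reticular network and perinuclear patch poorly preserved. Treat the live images as the better guide to where MC009 goes.

The deciding issue is whether the structures that hold the probe survive fixation. A lipophilic BODIPY conjugate that lights up droplets and a network resembling the endoplasmic reticulum is probably partitioning largely into neutral lipid and membranes. Methanol fixes by precipitating proteins while extracting much of the membrane phospholipid, and it collapses, fuses or empties lipid droplets. It therefore disrupts the very material being stained. Adding MC009 afterwards cannot restore that material, and any specific protein binding sites may also be denatured. The remaining green signal may largely represent probe sticking to residual lipid and precipitated protein.

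GM130 should still stain well because it is a Golgi matrix protein that tolerates methanol. A crisp Cy3 image would therefore say little about preservation of the probe's distribution, and poor overlap would not rule out Golgi localisation in living cells. The single-label and secondary-only controls test for bleed-through and antibody background, so they will not reveal this loss, and it will recur in all three cultures.

To identify the perinuclear patch, image MC009 in live cells expressing a red fluorescent Golgi marker. If you need the antibody, fix in about 4% methanol-free formaldehyde, permeabilise gently with low-concentration digitonin, and avoid Triton X-100. Image promptly in PBS, since the probe can redistribute in mounting medium, and confirm that the green pattern resembles the live one before measuring overlap with GM130.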